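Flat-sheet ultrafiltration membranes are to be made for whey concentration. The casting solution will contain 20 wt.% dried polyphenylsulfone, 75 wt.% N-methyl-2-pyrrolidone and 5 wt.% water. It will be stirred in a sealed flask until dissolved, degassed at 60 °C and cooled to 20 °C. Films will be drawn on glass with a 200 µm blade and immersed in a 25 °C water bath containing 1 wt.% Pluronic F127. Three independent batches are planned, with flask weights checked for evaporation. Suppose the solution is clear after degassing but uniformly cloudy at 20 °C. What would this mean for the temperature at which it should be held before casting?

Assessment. The clear and cloudy states differ in temperature, but also in elapsed time and handling, so other sources of haze deserve consideration. Bubbles are unlikely after degassing, particularly as cooling makes gas more soluble. Undissolved polymer would have been visible while warm. Evaporation is covered by the flask weights, and moisture entering from the air would first produce a surface skin rather than uniform cloudiness in a sealed vessel. Pluronic is present only in the bath and cannot contribute.

Slow crystallisation of oligomers can cloud some sulfone polymer solutions, but it usually develops during storage, and polyphenylsulfone itself is amorphous. Composition offers a more direct explanation. This polymer tolerates little water in N-methyl-2-pyrrolidone, and 5 wt.% water at 20 wt.% polymer plausibly lies close to the phase boundary. Cooling reduces that tolerance, allowing polymer-lean droplets to form throughout the liquid. The cloud point would then lie between 20 and 60 °C, and a solution held at 20 °C would already be demixing. Its droplets could coarsen with waiting time, risking variable pores and defects that leak whey protein.

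Holding the solution warm solves this only if the film stays warm too. A 200 µm layer approaches the temperature of the glass within about a second, so a cool plate could restart separation before immersion. The 25 °C bath is less of a concern, since separation is intended there and solvent exchange begins immediately at the surface that forms the selective skin.

The cloudiness should thus be read, with good confidence, as cooling-induced phase separation, making 20 °C too cold for holding. The solution should be reheated until clear and kept sealed about 10 °C above its cloud point, at one fixed temperature for all three batches. That point should first be located by slowly cooling a sealed portion, with clearing on rewarming confirming the interpretation. The glass and blade should be brought to the holding temperature so that each film reaches the bath as a single phase.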